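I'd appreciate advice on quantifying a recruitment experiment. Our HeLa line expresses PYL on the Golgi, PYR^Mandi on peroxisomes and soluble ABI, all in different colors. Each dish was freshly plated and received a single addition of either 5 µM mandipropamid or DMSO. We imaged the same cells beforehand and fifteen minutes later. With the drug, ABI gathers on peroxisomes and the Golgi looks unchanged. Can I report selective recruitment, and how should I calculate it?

Most people would compare ABI enrichment at each organelle before and after treatment, and that is right here. Trouble with these receptors arises when micromolar ABA-AM is added, because PYR^Mandi retains a weak response to ABA. Your dishes received only mandipropamid or vehicle, and mandipropamid does not detectably activate PYL at 5 µM. You have no need for an extra selectivity titration.

1. Make peroxisome and Golgi masks from their receptor channels at each time point, excluding pixels where the masks overlap.
2. Subtract background, then divide the mean ABI intensity in each mask by its intensity in nearby cytosol.
3. For each cell and organelle, subtract the starting ratio from the ratio at fifteen minutes.
4. Average those changes within each independent experiment, and compare mandipropamid with DMSO using experiments as your replicates.

Show both organelles with confidence intervals. If peroxisomal enrichment rises while the Golgi stays comparable to vehicle, report selective recruitment to peroxisomes at the dose you used.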